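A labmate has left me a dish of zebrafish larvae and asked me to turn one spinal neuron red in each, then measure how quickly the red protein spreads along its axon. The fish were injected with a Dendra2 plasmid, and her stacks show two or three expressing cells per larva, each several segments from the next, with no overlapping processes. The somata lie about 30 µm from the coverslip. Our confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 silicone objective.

Before choosing a laser, I should ask what else lies in the beam. A 405 nm beam converts Dendra2 along its whole cone, which matters when labeled cells are piled above and below the target. In that situation I'd use primed conversion, scanning weak blue and strong red light together to keep the mark thin.

Here the expressing cells are several segments apart. The cone will cross plenty of tissue, but those neighbors contain no Dendra2 and cannot turn red. The labeling already gives me single-cell selectivity, so ordinary 405 nm conversion will do. It is also quick, which gives me a clear starting time for the spread.

I'll take a baseline image, draw a small region inside the soma, and give it a brief, low-power 405 nm scan. A spare larva will tell me the smallest dose that gives a good signal. Then I'll image with 559 nm at fixed intervals, keeping the settings constant, and plot red intensity against distance along the axon at each time.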